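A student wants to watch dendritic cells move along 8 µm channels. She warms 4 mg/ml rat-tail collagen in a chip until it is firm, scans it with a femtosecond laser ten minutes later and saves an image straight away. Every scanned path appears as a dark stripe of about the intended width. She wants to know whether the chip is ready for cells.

**Do the stripes establish that she has channels?**

No. They may be bubbles, and freshly gelled collagen closes when its bubbles collapse.

**What should she change?**

She should hold a new gel, fully hydrated, for about 24 hours between setting and scanning. Firmness alone does not show readiness. A day suits this collagen, though the minimum remains unknown.

**How can she verify success?**

She should let the gas clear, allowing up to two hours, then image the lumens by confocal reflectance and flow 0.5 µm beads through before seeding.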